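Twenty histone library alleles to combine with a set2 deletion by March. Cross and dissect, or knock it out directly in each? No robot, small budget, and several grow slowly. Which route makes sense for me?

I'd knock SET2 out directly. Twenty transformations with one PCR product are cheap and should take about a month including verification. In a cross, you usually have to follow the histone allele, the deleted second histone locus and set2, so only one spore in eight is right, before considering mating type.

Either way, first check the stocks by flow cytometry beside a known haploid and diploid, and rebuild any that have diploidized. These still mate, but a knockout leaves one SET2 copy, and a cross gives dead spores that can resemble synthetic lethality.

Choose a marker the library doesn't use, and amplify the cassette from an existing set2 deletion with 300 to 500 bp of flanking homology, which targets much better than short tails. Use lithium acetate with about 1 µg per strain, and allow three to four hours in YPD before drug selection. Start the slow growers first, give them overnight recovery, and keep their plates for five or six days. Include the library wild type to make your matched set2 control.

Check both junctions and loss of the ORF by PCR, resequence the histone allele, and immediately freeze two or three independent isolates. The main risk is picking up suppressors, so take typical colonies as well as large ones, and split cultures before recovery so that isolates really are independent. Treat a phenotype as a lead when they agree, since all inherit any mutation already in the stock.

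Crossing is better for any allele that gives no correct transformants after two attempts, gives isolates that disagree, or is very sick already. A failed transformation doesn't establish synthetic lethality, so dissect 20 to 30 tetrads for those. Do the same for the few interactions you intend to publish, after integrating those alleles into a fresh haploid. Build a set2 partner of the opposite mating type now, in the same background and with the second histone locus deleted, which improves the yield to one spore in four.

If dissection is the bottleneck and URA3 is free, cover the difficult strains with a wild-type H3-H4 URA3 plasmid, delete SET2, and test for plasmid loss on FOA.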